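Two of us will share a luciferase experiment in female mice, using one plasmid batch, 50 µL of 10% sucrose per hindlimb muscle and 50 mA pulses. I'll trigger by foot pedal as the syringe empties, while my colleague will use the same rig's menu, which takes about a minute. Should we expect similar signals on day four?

Your routines act at different times after the same perturbation. If the body is already removing its effect, the later operator has less to work with. Manganese tracing in the brain has this problem: some targets are bright on an early MRI scan and dimmer a day later, probably because clearance overtakes supply.

What fades for you is the low conductance that strengthens the field, probably as ions enter and sucrose disperses. Expect your colleague's signals to be about half yours, which could be mistaken for poorer injections.

The conductance drop is about 40% gone at one minute and wholly gone at five, so both of you should pulse immediately. Finish the menu settings before injecting, use the pedal every time, and record each delay.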